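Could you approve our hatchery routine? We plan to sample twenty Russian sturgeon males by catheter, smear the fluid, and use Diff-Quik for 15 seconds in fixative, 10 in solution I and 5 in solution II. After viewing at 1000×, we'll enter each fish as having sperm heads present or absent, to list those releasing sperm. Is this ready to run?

You'll be judging cells after staining them, and stains can alter what they reveal. That misleads when the answer rests on the altered property. In Russian sturgeon, Diff-Quik swells sperm heads despite fixation, as does plain eosin, and no tested timing gives both an unswollen head and a clear tail. Anyone measuring those parts should use Spermac, with 5 minutes of fixation, 15 minutes of drying at 37 °C and 1 minute each in A, B and C.

Your record, though, says only whether heads are present. They will probably swell, but a swollen head still counts as present, and you don't need its tail. No fish would change category, so run your 15, 10 and 5 second schedule as written.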